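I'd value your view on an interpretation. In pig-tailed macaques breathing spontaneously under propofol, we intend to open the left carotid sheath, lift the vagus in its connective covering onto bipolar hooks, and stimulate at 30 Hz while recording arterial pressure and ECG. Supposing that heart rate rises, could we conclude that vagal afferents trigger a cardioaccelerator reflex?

That inference assigns a response to one nerve when the electrode touches an undissected bundle. Anything travelling in the same covering can be excited too, and direct activation of a companion can pass for a reflex from the target.

The companion to consider is the sympathetic trunk. In rhesus macaques it commonly runs against the vagus or merges with it, and a cuff around both can produce tachycardia. Evidence for that effect is sparse, and I can't assume your species has the same anatomy, but a hook could lift both just as easily. You might then report a brainstem reflex that was really direct sympathetic stimulation.

Before interpreting any rise, follow the trunk under magnification along some 3 cm of exposure. If you can't find it, suspect fusion. Free it from the vagus, opening shared epineurium where necessary and sparing the fascicles, and insulate it from the hooks.

Repeat with full 30-second trains. In rhesus, the expected result is markedly slower breathing with almost unchanged heart rate. If separation abolishes your acceleration, capture is the likely explanation. If it persists, recheck the hooks, and still withhold the reflex claim, because sympathetic fibers can also travel inside the vagus.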